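How far can you trust the word "specific"? Neurofilament-M traditionally identifies ganglion cells, the retina's output neurons. In early chick embryos, however, precursors of the other retinal neurons also make it briefly, so counting stained cells gives too many ganglion cells.

Likewise, the synapsin promoter is used to confine delivered genes to neurons. Injected into a newborn gerbil's inner ear, a vector carrying it can also label most inner hair cells, possibly because the local dose is high. Both reputations outrun the settings that earned them.

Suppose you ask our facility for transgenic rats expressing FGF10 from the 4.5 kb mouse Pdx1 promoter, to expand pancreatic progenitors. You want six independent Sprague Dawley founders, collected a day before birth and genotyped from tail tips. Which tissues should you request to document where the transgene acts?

Your project also relies on a reputation acquired elsewhere, and cells overlooked then may qualify now. Here those could be cells of the lung bud, a foregut relative that responds to FGF10. Collecting only the advertised organs could understate the affected territory.

Unlike a stain, your cargo can change the cells that express it. Mouse lung makes PDX1 weakly and briefly, yet Pdx1-driven FGF10 malforms it in roughly half of founders, probably by preserving progenitors that keep the promoter on. Sometimes only one lobe suffers. In rats this remains a suspicion, so request lung alongside pancreas, stomach and duodenum from every founder. Have each lobe labelled separately and tested by transgene-specific RT-PCR and in situ hybridization, with nontransgenic littermates as negatives.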